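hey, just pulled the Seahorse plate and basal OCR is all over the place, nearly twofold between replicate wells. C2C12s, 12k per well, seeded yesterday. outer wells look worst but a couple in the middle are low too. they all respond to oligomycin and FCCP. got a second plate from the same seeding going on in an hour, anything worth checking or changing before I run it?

My bet is uneven cell number, with an edge effect on top, since the wells all respond to the drugs. The second plate probably shares it, so look under the microscope now and note sparse wells, bare centres or clumps. Compare low and high wells on the first plate too. If ECAR is low alongside OCR and percentage drug responses are similar, that supports cell number.

Next likeliest is cell loss during washing, which leaves scraped or peeled patches. Wash gently, leave some medium over the cells and check that final volumes match. Use warm assay medium at pH 7.4, and start now so the plate gets 45 to 60 minutes at 37°C without CO2.

If the low wells look normal, check their raw oxygen traces and the background wells for bubbles or sensor trouble, and make sure the next cartridge is properly hydrated.

Then run it, spreading groups across inner and outer wells if they aren't already assigned. Normalise to Hoechst counts or protein afterwards, and save the first plate for that too. Failing that, use percentage of baseline, though you lose the basal comparison.

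Next time, remix the suspension often and rest the plate for an hour at room temperature after seeding so the cells settle evenly.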